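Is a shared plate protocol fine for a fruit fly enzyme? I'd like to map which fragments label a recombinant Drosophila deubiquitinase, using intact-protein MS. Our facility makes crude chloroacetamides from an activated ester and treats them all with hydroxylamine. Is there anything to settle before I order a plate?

Settle whether your protein tolerates that quench. Among recombinant OTU deubiquitinases, some lose their MS signal with quenched libraries while relatives don't, going by screening observations alone. Your enzyme's tolerance is unknown.

In one run, measure absolute protein signal with DMSO, quenched reagent blank and unquenched reagent blank. Keep hydroxylamine if it preserves the DMSO signal, omit it if only the unquenched blank does, and purify the products if neither does. Unquenched ester can acylate protein amines, so include reagent-only wells and reject multiple labelling. Order the blanks first, and budget for confirming hits as purified compounds.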